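A hasty reader would call freeze-dried echogenic liposomes empty if bursting them added no activity of their cargo, the clot-dissolving enzyme tPA. But the enclosed enzyme already cleaves small test substrates, so it gets counted as external.

I could misread the yeast kinase Cdc5 just as easily. Mutating its two phosphate-gripping residues cripples binding in a tube, yet much of it still reaches chromosomes, making docking seem partly unnecessary. The mechanisms differ, but both readings rest on a zero that nobody verified.

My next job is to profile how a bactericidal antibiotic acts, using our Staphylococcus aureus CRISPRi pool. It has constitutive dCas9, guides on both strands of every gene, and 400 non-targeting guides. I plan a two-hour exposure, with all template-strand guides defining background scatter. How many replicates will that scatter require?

Before calculating anything, I notice that my background consists of things merely presumed silent. Whatever activity they retain will be booked as noise. Like the Cdc5 mutant, a template-strand guide is weakened but working, and ribosomal genes are sensitive enough to register it. The parallels can't give me the direction, but mild repression of translation is known to protect this organism from bactericidal drugs. My null would gain a positive tail, and I would buy replicates to overcome real biology.

I'll estimate scatter, and hence replicates, from the non-targeting guides. Template-strand guides get a separate analysis as partial loss-of-function alleles. Here the remainder is useful, because strong ribosomal guides disappear before treatment. Wherever an essential gene lacks two well-counted coding-strand guides, I'll score its template-strand guides by log2(stressed/untreated), label the result, and plot by functional class to look for a shared ribosomal shift.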